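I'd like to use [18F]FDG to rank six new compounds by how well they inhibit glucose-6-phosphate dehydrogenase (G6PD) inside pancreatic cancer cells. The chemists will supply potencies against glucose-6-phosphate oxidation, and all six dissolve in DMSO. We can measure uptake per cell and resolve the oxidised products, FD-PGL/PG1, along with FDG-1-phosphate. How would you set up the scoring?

Best answer: Any such score makes a surrogate substrate report on what a drug does to the real one. That requires the two to respond alike, and they may not. Inhibition can be substrate-dependent, and the surrogate's product could also build up through faster delivery or slower breakdown.

The tempting score here is loss of FD-PGL/PG1. But the established inhibitors DHEA and G6PDi-1 can enlarge that peak and boost uptake, for reasons not yet pinned down, so you could discard your best compound. This can occur even where the peak does depend on G6PD, falling after its knockdown and hardly changing after knockdown of hexose-6-phosphate dehydrogenase (H6PD). Experience differs from lab to lab, so don't just invert the score either.

Potency against glucose-6-phosphate doesn't predict even the direction of the FDG response, and you need to establish that for each compound in your cells. First knock down G6PD and H6PD separately, blot for both at around 72 hours, and see which lowers the peak. Next assay lysates with 30 mM FDG-6-phosphate or glucose-6-phosphate and 0.6 mM NADP+, comparing each compound with DMSO. Then pretreat cells for an hour, including both established inhibitors, and label for an hour in 1 g/L glucose. If FDG-1-phosphate climbs too, suspect broader metabolic changes. Where a compound moves FD-PGL/PG1 the opposite way from G6PD knockdown, don't score it as inactive, because this peak can't rank it.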